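A rat lymph vessel two valves long usually slows its pumping when a small pressure difference drives fluid through it. A healthy segment with four valves rarely does, probably because its greater resistance leaves too little drag on the wall.

Immunologists meet something similar when staining the protein LRRK2. A protocol that works on human cells can leave normal mouse cells at background, probably because they contain less. The mechanisms differ, but in each case settings adequate for one subject make another look blank.

Such blanks can spoil even a sample-size calculation.

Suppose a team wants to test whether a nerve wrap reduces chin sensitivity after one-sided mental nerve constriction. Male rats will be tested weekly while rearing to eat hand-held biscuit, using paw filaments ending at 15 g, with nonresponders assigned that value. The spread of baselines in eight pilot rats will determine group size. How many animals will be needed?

This pilot cannot say, because it inherits its limit from a more responsive target, and everything beyond a limit looks alike. The paw corresponds to the short vessel and the chin to the long one. Many rats will score exactly 15 g, shrinking the apparent variance and promising that very few animals will suffice.

Rats trained to eat continuously in this posture have chin thresholds averaging 16–32 g. Whereas the stain may require different mice, this test simply needs filaments reaching 40 g. Allow about twelve days of training, take three baselines, and estimate variance from those. Budget for shams as well. The uninjured side's threshold can double within three weeks, creating apparent hypersensitivity, so base the calculation on each side's change from baseline.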